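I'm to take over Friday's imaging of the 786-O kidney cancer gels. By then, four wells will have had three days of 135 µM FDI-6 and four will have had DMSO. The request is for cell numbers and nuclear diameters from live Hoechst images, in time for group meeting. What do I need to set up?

Those numbers come from treating each blue spot as a cell. With this dose and duration, about half of 786-O cells in gels show no spot, so I'd drop them unknowingly.

I'll add calcein-AM to light up live bodies, then overlay it with Hoechst and transmitted light, focusing through each cell. If treated bodies lack nuclei while DMSO cells at that depth stain well, I'll try counting calcein outlines. I can't assume they capture everything, so I'll also count coded images by hand. My slide will show the undetectable and fragmented fractions beside the diameters.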